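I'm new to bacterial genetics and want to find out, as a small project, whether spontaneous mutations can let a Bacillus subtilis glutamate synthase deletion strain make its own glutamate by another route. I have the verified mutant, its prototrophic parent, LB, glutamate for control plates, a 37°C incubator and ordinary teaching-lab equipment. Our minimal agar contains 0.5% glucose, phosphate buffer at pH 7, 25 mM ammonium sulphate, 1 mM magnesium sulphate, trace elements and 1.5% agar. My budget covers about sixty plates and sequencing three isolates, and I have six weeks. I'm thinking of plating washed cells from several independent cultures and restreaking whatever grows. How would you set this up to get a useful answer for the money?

Your selection is sensible, and its success depends on where ammonium can go without glutamate synthase. Glutamine synthetase still captures it, but consumes glutamate to do so. A net supply could come from glutamate dehydrogenase running backwards, or from aspartase adding ammonium to fumarate, with the resulting aspartate passing its nitrogen to 2-oxoglutarate. Both enzymes normally break down amino acids in Bacillus and bind ammonium poorly. A mutation that switches one on might therefore still give very little growth on your 50 mM ammonium. I cannot predict the threshold, but empty plates could reflect the medium even when a bypass is within reach.

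False positives are easier to handle. Washing removes most LB, although internal stores and dying cells can still feed a haze or tiny colonies. These should fail when restreaked away from the lawn. The deletion cannot simply revert, and the prototrophic background means no other supplement should be needed.

Grow six independent LB cultures from single colonies, wash twice, and spread a few hundred million cells per plate. Give each culture two plates of your current agar and two with ammonium sulphate raised to 150 mM, making 24 plates. Use four more for controls, streaking parent and mutant on each recipe with and without glutamate, which also shows whether the extra salt is tolerated. Incubate them bagged at 37°C for up to two weeks, since useful colonies may be slow. Spend the remaining plates restreaking candidates twice in sectors, then retesting them on both recipes beside the original mutant after growth in LB. By week four, send three stable isolates from different cultures for sequencing. Different mutations in the same gene would strongly implicate a route, whereas an identical change in all three may have come from your starting strain. If nothing grows, report that no bypass appeared among that many cells under these conditions, as one requiring two mutations could easily be missed.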